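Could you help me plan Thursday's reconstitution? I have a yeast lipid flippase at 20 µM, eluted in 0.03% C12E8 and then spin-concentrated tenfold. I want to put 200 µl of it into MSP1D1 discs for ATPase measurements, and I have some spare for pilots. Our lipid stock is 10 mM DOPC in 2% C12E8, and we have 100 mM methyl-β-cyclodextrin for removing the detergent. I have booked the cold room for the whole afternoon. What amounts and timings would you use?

Save the cold room for purification, and assemble in a 30 °C block. Although DOPC stays fluid in the cold, cyclodextrin then yields fewer and less even discs, most likely because it takes detergent away before the lipids can reorganise. About a quarter of an hour of warmth is enough, and an afternoon at a lower temperature is no substitute.

1. Count all the detergent. Your concentrator retained micelles, so assume 0.3% C12E8. Multiplying the percentage by 18.6 gives 5.6 mM, or about 1.1 µmol in 200 µl. Each microlitre of lipid stock adds another 0.037 µmol.
2. For your 4 nmol of flippase, use 32 nmol of MSP1D1 in glycerol-free buffer. Move toward 64 nmol if the final detergent reaches 0.5–1%, accepting more empty discs.
3. Choose the lipid dose in scaled-down 100 µl pilots, starting from none, since the enzyme may bring enough of its own. Treat them as below, with a 10-minute incubation.
4. Prewarm the full mixture at 30 °C for 5 minutes.
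5. Add cyclodextrin equimolar to detergent in one shot and mix immediately. With 50 µl of lipid stock, for example, you have about 3.0 µmol of detergent and need 30 µl. An excess can extract lipid.
6. Keep the tube at 30 °C for 15 minutes.
7. Spin at 100,000 × g for 20 minutes at 4 °C, then run cold size exclusion without detergent. Look for a tall, narrow A280 peak, with flippase and scaffold together ahead of the empty discs.

To check heat tolerance, redissolve some discs in detergent with substrate and compare turnover per enzyme with your starting stock. Intact discs can show low activity merely because of their lipids. If turnover has fallen, find the lowest temperature that preserves both activity and a sharp peak. How much cold hurts loaded discs is unknown, because the temperature evidence concerns empty ones.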